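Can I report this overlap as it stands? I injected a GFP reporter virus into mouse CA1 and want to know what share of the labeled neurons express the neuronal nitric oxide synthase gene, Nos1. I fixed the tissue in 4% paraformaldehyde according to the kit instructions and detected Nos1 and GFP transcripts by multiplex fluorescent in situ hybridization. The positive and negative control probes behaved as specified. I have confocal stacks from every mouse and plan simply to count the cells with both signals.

Set your threshold for a positive cell from the negative control probe, then count as you planned. Outline each GFP-positive soma, confirm in individual optical planes that the Nos1 puncta belong to it, and apply the same rule throughout. For each mouse, divide the number of cells containing both transcripts by the number containing GFP transcripts and multiply by 100. Report those values and their spread.

There is a reason to distrust such counts when the nNOS protein is detected with an antibody. In that setting, 4% paraformaldehyde can make expressing neurons look negative, probably because it masks the sites the antibody binds, and brief fixation in 1% is the better choice. Your probes pair with RNA, so access to a protein epitope plays no part in your measurement. Your control probes also indicate that RNA is preserved and accessible, with acceptable background.

Keep the fixation your kit specifies. Describe the result as the percentage of labeled neurons with detectable Nos1 mRNA, since transcript counts do not establish how much protein a cell contains.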